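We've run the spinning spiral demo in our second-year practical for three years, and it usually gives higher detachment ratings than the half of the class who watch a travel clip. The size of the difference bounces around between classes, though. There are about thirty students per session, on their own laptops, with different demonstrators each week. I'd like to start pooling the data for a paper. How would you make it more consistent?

Much of that bounce is probably sampling noise. With fifteen students per group, the standardised difference will vary by about 0.7 either way even if every class is run identically. Plot each session's effect with its confidence interval, and if they scatter no more than those intervals suggest, you have little to fix.

The likeliest real source of variation is the demonstrator, since what students are told to expect affects their ratings. Put everything on one web page that randomises students, delivers neutral instructions and presents the questionnaire the moment the clip ends. Give demonstrators a short script and save the lecture on dissociation for afterwards.

Next, fix the exposure. Keep your usual duration (three minutes is reasonable if it has varied), match the travel clip to it, and use preloaded videos so that rotation speed doesn't depend on the laptop. Have students size the image against a bank card, sit about 60 cm away and start together, in silence and under the same lighting. Seat them so they can't see the other condition, and log any exits from full screen.

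Add a baseline rating and use it as a covariate, which is probably your cheapest gain in precision. It also lets you check the travel clip, since passively watching a calm video can itself raise detachment and shrink your difference. That may not happen in a full classroom, but if the clip group's ratings climb, add a group who read a factual article for the same time. If you use a single detachment item, keep it for continuity and add a short state scale. One question at the end about what they expected will help with reviewers.

For the paper, model individual ratings with condition as a fixed effect and a random intercept and condition slope for session, dropping the slope if it can't be estimated. Include every session, even the disappointing ones. I'd preregister the new protocol and report the earlier years separately as supporting data. Six sessions with two groups would give you about 90% power for an effect of 0.5.

Talk to your ethics committee before the next class, because teaching data usually need approval and consent for publication. Include an opt-out for anyone with photosensitive epilepsy, migraine or distressing depersonalisation.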